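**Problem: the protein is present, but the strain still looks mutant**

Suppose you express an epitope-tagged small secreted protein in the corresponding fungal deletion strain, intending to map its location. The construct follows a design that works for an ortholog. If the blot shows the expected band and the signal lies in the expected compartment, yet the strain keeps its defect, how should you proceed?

Most people first reach for a stronger promoter, reasoning that a proven design in the right place must be active. However, the same tag at the same site can be harmless to one small secreted fungal ortholog and inactivate another, and inactive protein can be delivered normally.

**Diagnosis.** Assay about three independent fusion lines together with the untagged complement, empty-vector mutant and wild type. Match the host strain, signal peptide and regulatory sequences. Rescue by the untagged construct alone points to the fusion. Next, blot culture supernatants with an antibody against the protein itself to compare tagged and untagged levels. Work on expression only if the fusion is scarce.

**Action.** For a well-secreted fusion that fails, the first thing to try is another tag, position or ortholog. One failed tag does not rule out its site. Since you already have a functional tagged ortholog, use it as a surrogate and image it beside an untagged control. Compare it with untagged native protein by fractionation and western blotting with compartment markers. Where they agree, report that compartment, and attribute any puncta to the surrogate alone.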